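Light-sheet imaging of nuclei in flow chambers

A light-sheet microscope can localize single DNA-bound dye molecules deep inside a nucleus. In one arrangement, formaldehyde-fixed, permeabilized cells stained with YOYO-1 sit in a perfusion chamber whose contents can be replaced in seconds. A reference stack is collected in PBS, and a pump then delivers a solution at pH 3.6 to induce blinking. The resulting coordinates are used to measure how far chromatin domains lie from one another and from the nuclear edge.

Rapid perfusion alters the distances being measured. Even in nearly salt-free acid, fixed nuclei can contract by about 40% in volume within ten minutes. Instead, fill the chamber with fresh PBS containing 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% glucose, stop the pump and seal the ports. Over three to five hours, the pH drifts toward 3.7, causing far less distortion and yielding better localizations. Because the shrinkage estimate has a narrow experimental basis, compare stacks of the same nuclei before and after acidification in your own chamber.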